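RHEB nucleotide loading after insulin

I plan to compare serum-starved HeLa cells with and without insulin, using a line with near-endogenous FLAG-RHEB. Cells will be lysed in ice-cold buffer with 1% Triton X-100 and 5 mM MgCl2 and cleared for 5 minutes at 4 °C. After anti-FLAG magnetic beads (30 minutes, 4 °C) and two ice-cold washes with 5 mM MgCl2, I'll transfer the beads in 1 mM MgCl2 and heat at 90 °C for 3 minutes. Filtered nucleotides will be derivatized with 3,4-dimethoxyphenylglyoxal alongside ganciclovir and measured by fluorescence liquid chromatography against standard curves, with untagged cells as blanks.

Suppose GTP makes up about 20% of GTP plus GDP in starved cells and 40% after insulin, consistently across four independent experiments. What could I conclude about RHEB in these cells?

Reading nucleotide state from an immunoprecipitate is an approach developed on Ras. It relies on the protein holding its nucleotide tightly in magnesium and hydrolysing little GTP after lysis, so the question is whether RHEB shares those properties.

Dissociation would distort your ratio only if a substantial fraction of one nucleotide were preferentially lost or exchanged. Like Ras, RHEB binds both tightly and releases them slowly with magnesium present. With 5 mM MgCl2, cold buffers and under an hour of handling, loss should be small. The drop to 1 mM comes when you want release anyway.

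Hydrolysis could lower the GTP fraction, but RHEB's intrinsic GTPase is even slower than that of Ras. Its activating protein, TSC2, is present in the lysate, but dilution, membrane solubilization, cold and washing all work against it. It might trim the absolute values, but is unlikely to create a consistent twofold difference.

You can conclude that insulin roughly doubles the GTP-bound fraction of FLAG-RHEB, from about 20% to 40%, consistent with relief of TSC-mediated inhibition. Near-endogenous expression makes this a reasonable proxy for native RHEB. It is a whole-cell average, so it does not locate the activated pool or itself establish the mechanism.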